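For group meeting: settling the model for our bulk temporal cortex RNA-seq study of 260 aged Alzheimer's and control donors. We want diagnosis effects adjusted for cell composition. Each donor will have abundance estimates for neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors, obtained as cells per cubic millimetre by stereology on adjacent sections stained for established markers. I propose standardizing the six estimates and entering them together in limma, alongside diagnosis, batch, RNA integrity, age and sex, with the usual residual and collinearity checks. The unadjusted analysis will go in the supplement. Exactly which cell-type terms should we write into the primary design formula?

My starting expectation is that six measured abundances can simply enter as six covariates. The clearest way for that to fail would be if they summed to a constant, as deconvolved proportions often do. They would then be linearly dependent with the intercept, even after standardization, and I would need to drop one or use log ratios. But these are separately counted cells per cubic millimetre. Their total varies among donors, so there is no such constraint, and dropping one would discard information.

Could the biology make them nearly redundant anyway? Neuronal loss and gliosis both track Alzheimer's disease, and atrophy can raise several densities together. I expect correlation, but with 260 donors and separate stereological measurements, it is much more likely to widen the diagnosis standard error than to make the model unusable. The planned collinearity checks cover that.

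Bulk expression reflects relative RNA contributions, so I also wonder whether densities are on the wrong scale. Including all six lets the regression approximate changes in relative composition along with overall cellularity, and serious curvature should appear in the residual checks. Because the counts come from adjacent sections, there is also no circularity from estimating covariates with the expression data being tested.

I am fairly confident that the proposal is sound, so I would keep all six standardized densities, with no reference cell type omitted. The primary formula is ~ diagnosis + batch + RIN + age + sex + z_neurons + z_astrocytes + z_microglia + z_oligodendrocytes + z_endothelial + z_OPC. The diagnosis coefficient then estimates the expression difference at equal measured cell densities, and the unadjusted analysis can go in the supplement as planned.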